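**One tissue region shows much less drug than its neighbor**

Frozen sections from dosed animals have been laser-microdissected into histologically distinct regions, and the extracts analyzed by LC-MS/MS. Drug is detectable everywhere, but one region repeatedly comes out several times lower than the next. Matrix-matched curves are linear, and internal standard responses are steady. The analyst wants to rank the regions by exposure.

Ranking the readings directly assumes equal recovery. Losses during cutting, or incomplete release of bound drug, can vary enough between tissues to invert the ranking while spiked standards look normal.

**Remedy:** Assay conventional homogenates of every separable tissue type from the same animals and time points. Compute microdissected/homogenate concentration per animal, and take each tissue's geometric mean. Divide that tissue's readings by this factor, carrying its uncertainty along, before ranking. No adjustment is needed where the methods agree. Without homogenates or equivalent recovery evidence, leave the regions unranked.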